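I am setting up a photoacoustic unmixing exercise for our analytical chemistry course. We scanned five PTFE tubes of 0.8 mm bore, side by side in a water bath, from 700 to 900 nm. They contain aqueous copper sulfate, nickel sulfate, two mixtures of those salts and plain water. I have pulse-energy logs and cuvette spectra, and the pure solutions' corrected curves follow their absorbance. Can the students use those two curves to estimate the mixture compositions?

Yes, they can use ordinary linear unmixing. Narrow PTFE tubing is a concern with aqueous indocyanine green, which adsorbs to the wall and apparently aggregates, changing its spectrum. Your absorbers are copper and nickel sulfate, which stay dissolved and keep their spectra in these tubes.

Have the students divide each image by its pulse energy, average an equally sized region covering each tube and subtract the water value. They should keep the amplitudes as measured, because scaling each curve to its own maximum discards the concentration information.

For each mixture, they should then fit S_mix(λ) = a × S_copper(λ) + b × S_nickel(λ) by least squares across all wavelengths, keeping a and b nonnegative. Multiplying each coefficient by the concentration of the corresponding pure solution gives the estimated concentration of that salt.

The fit assumes similar illumination and similar conversion of heat to sound in every tube, so the estimates will be approximate for concentrated solutions. Finish by plotting the residuals and comparing the estimates with your recipes. Your existing scans are sufficient.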